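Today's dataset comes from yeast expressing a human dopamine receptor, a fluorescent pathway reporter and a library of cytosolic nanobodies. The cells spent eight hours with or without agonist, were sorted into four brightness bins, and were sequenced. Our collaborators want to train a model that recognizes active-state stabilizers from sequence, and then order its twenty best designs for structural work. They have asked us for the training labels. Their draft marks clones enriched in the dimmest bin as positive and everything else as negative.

Those labels could teach the model to reject the best binders. A stabilizer competes with G protein, but in yeast it also seems to escort receptor to the surface. Agonist-driven output can then rise twofold to over tenfold while basal output stays put. Other receptor-nanobody pairs show inhibition. So before labeling, titrate agonist on known stabilizers and an irrelevant nanobody in this strain, and calculate background-subtracted ratios at zero and maximal agonist. Label candidates by matching that pattern. Without known stabilizers, keep both extremes as separate classes. Enhancement is documented only narrowly, so confirm conformational preference with agonist-affinity shifts before training.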